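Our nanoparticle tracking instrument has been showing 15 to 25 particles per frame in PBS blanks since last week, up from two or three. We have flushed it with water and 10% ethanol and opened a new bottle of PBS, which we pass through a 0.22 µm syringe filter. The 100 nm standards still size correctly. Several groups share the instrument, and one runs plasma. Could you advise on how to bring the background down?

My best bet is plasma protein and lipoprotein residue in the flow cell or tubing, which water and dilute ethanol remove poorly. Shedding from filters or lubricated syringes comes next. Correct sizing makes an optical fault unlikely.

1. Compare filtered PBS, unfiltered PBS and fresh ultrapure water using silicone-free syringes, checking that nobody has changed the camera level or detection threshold. High counts throughout implicate the instrument, while clean blanks throughout implicate your usual syringes.
2. If only filtered PBS is high, change filter lots and discard the first 5 mL. If both PBS samples are high, filter at 0.1 or 0.02 µm.
3. For a dirty instrument, soak the fluid path in manufacturer-approved detergent for 10 to 15 minutes, then rinse with at least 20 mL of ultrapure water, since leftover detergent also raises counts. If the cell is removable, clean its window and seals as the manual directs.
4. If counts stay high, replace the tubing and gasket, which can trap residue. Should that fail, check your blank on another instrument before requesting service.

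Once it is clean, ask everyone to log a closing blank below about five particles per frame. A detergent wash after plasma runs, ideally with dedicated tubing, should keep it there.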